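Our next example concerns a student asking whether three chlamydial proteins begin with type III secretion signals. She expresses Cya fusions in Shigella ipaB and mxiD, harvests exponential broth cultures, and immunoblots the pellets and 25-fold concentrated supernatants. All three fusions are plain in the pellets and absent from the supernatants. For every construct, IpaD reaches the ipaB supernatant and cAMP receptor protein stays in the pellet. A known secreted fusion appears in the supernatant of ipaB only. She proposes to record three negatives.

Look first at which assay produced the negatives, because that decides whether you can accept them. Had she merely seen colonies without halos, we would send her back to the bench. Plates miss many real signals, even with good expression and working controls. But her samples came from broth, with the supernatants concentrated, so she has already used the more sensitive test. She should write "no signal" for all three and note that the calls rest on liquid culture.

Notice how the other observations support her. The pellet bands show that the fusions were made. IpaD shows that each ipaB transformant could secrete, and the retained cAMP receptor protein shows that the cells stayed intact. There is no supernatant band to weigh against expression.

As with any negative, she should check the annotated start codons against orthologs, in case she fused the wrong segment. She should also remember that a fusion can present a real signal poorly. Her conclusion applies to these segments in this reporter, and she can go ahead and report it.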